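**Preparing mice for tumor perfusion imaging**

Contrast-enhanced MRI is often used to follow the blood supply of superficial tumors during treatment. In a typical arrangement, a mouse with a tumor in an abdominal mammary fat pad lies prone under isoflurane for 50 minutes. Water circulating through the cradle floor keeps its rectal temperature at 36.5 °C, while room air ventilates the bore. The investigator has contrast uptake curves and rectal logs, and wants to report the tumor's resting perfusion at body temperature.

Place a thin probe between the abdomen and the cradle, directly over the water pipes, and read it in the bore once core temperature is steady. Use a fiber-optic sensor calibrated in the field. Take further readings at the tumor, mid-trunk, chest, back and scalp and in the air, without averaging them.

A rectal log cannot substitute for this. Heat escapes from the entire exposed body and is replaced only where the animal touches the floor, so cooler air or smaller contact demands a hotter patch. A normothermic mouse may have a 35 °C back and an underside at 44–47 °C, hot enough to excite nociceptors and alter local blood flow.

Where contact is above roughly 39 °C, heat the enclosure to about 36 °C, let the floor run cooler and preferably raise the mouse on a grid. Aim for rectal, dorsal and ventral values within about half a degree of target.

The excess varies widely among cradles, and the tumor may be cooler than the interface. Establish any effect on perfusion by imaging under both arrangements.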